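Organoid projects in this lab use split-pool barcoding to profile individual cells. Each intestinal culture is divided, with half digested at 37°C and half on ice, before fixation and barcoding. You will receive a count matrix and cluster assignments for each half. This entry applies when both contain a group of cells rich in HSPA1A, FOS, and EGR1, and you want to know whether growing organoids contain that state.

These counts combine RNA present in the organoid with RNA made during digestion. Cooling reduces the second contribution, but cells can still transcribe heat shock genes and mount a response to cold itself. Record matching signals as being of unresolved origin. Cold digestion has been examined this way in only one system, so check your own cultures.

1. Digest replicates at each temperature with 10 mM 4-thiouridine for about 30 minutes, shielded from light. The high dose offsets short exposure and poor penetration, and is unsuitable for long incubations.
2. Run digests without label. They reveal background conversions and whether the dose needs lowering because it disturbs expression.
3. Label intact organoids for the same time and homogenize them directly. This control separates induction from normal synthesis, since genes heavily labeled here too may just turn over quickly.
4. Fix cells in 80% methanol and add 10 mM iodoacetamide overnight at room temperature. For extracted RNA, use 10 mM iodoacetamide, 50% DMSO, and 50 mM sodium phosphate at 50°C for 15 minutes. Quench both with DTT before making libraries. Alkylation makes the label read as a T-to-C change.
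5. Count changes with base quality of 20 or more. In bulk libraries, mask sites with fewer than ten reads or over 25% mismatches, because variants imitate label.
6. Divide each gene's conversions by its sequenced reference T bases. Flag values at least five standard deviations above the all-gene mean, and check both controls to identify what digestion induced.
7. Discard molecules bearing at least two conversions, recount, and cluster with the original settings. Try other cutoffs to check stability. A group that dissolves probably arose during preparation. Regressing out a standard stress list could instead erase real activation.

Some new molecules escape labeling, so interpret surviving clusters cautiously. These steps cannot detect earlier stress, RNA decay, or selective loss of cells.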